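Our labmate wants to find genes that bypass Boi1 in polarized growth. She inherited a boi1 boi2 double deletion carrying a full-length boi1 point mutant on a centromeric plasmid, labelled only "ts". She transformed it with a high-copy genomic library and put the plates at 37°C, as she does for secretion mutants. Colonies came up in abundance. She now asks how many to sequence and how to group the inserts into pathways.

She should hold off on sequencing, because these plates may have selected only for transformation. Full-length boi1 mutants can stop growing at 35°C and grow quite well at 37°C. The suspected, unproven reason is that extra heat raises PI(4,5)P2, a membrane lipid that supports the weakened PH domain. Pathways built from such colonies would reflect random inserts.

She should first spot serial dilutions of the mutant carrying empty vector, beside the parent with wild-type BOI1, at 26°C, 33°C, 35°C and 37°C. She should measure the shelf temperatures and score after two days. The selection belongs wherever the mutant fails and the parent grows, probably 35°C. Simply turning the incubator up is no reliable fix.

She can then repeat the selection there, with empty-vector plates on the same shelf, since upward drift could mimic suppression. High-copy CDC42 or CDC24 is a candidate positive control. The allele should stay on its centromeric plasmid, as attempts to obtain integrated alleles have failed. Only inserts that outgrow empty vector on retransformation deserve a place in her pathways.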